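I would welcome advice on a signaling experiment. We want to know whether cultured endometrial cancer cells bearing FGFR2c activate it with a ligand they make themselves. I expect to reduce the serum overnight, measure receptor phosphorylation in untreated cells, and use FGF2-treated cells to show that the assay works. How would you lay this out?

I would build it around two media: 10% serum throughout, and 0.5% serum for 16 hours. Low serum alone can erase much of the basal phosphorylation you want to detect, along with the cells' FGF2, while stimulation by added FGF2 remains strong. Experience differs among labs, and certain FGF loops in other cancers need no serum, so let your own cells settle the choice.

Within each medium, test 0 and 10 ng/mL FGF2, each with vehicle or 300 nM infigratinib, for 30 minutes. Every treatment should contain 5 µg/mL heparin sulphate. Take the inhibitor-sensitive portion as your readout, and examine FGF2 by staining cells that received no ligand in both media.

To attribute full-serum activity to the cells' own FGF2, you will also need a confirmed knockdown in that medium. Look for less phosphorylation than in a non-targeting control, with recovery on adding FGF2.

Two negative basal readings with a working positive control mean none was detected. Otherwise, adopt low serum if it preserves both ligand and signal, and choose full serum if starvation weakens the signal.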